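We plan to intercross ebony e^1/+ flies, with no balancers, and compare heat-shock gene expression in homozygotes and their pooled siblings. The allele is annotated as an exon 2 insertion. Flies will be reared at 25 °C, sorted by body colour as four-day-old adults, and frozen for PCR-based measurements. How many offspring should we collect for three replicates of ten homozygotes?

Your numbers depend on recognising an old allele correctly. That can fail when identification relies on its recorded lesion: e^1 can give wild-type-sized products across exon 2, hiding homozygotes. The cause is unknown and labs disagree, so before any PCR genotyping, check the stock or use the roughly 500 bp deletion in e^11.

You, however, are identifying mature adults by colour. Homozygotes are dark whatever their lesion is, so the annotation never enters your classification.

Plan on the ordinary one quarter. Collecting 120 offspring would give 30 only on average, so collect about 180, with 60 from each of three independent crosses.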